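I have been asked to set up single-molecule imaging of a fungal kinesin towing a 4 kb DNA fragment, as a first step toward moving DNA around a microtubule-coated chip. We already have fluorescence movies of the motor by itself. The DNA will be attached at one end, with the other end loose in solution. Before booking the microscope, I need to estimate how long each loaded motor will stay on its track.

A visible run ends only when the motor diffuses away. My DNA adds negligible drag, but it slows that escape, so quick, unseen rebinding could join several runs together. Kinesin-1 with 3 kb seems to last roughly 35-50% longer. That evidence is thin and my motor differs, so I will budget for 1.5 times the bare duration, leave room for double, and check by labeling the DNA and scoring loaded and unloaded motors separately. If we later anchor the DNA, I will drop this factor, because tension exposes detachments as backward slips.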